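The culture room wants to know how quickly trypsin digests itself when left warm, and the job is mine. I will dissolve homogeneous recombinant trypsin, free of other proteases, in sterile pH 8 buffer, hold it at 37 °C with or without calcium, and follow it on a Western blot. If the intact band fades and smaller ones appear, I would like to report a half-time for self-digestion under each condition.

My first thought is that smaller bands can mislead. They do when the calpain-3 variant hMp84 is overexpressed in melanoma cells, where an inactive mutant gives much the same fragments as the wild type. That reading is unsafe because the protein sits among other proteases, both in the cell and in the extract.

My tubes hold only trypsin and sterile buffer. There is no second enzyme to do the cutting and no cell extraction during which it could act. Fragments that accumulate here come from trypsin cutting trypsin, so an ordinary time course answers the question.

First, I will make the stock in cold 1 mM HCl, where trypsin is stable. I will start the reactions by diluting it to the same concentration in two tubes of warm pH 8 buffer, one containing 10 mM calcium chloride and one with none added. I need to record the enzyme concentration, because the rate depends on how often molecules meet.

Next, I will remove equal aliquots immediately and at 15, 30, 60, 120 and 240 minutes. I will stop each with acid and keep it on ice, then heat it in reducing SDS sample buffer as usual.

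Then I will run both series on a gel suited to small proteins, transfer, and probe with a polyclonal trypsin antibody. I will measure the intact band in an unsaturated exposure, subtract background, and divide each value by its own time-zero value.

Finally, I will plot the fraction remaining against time and read off where each curve crosses one half. If a curve never gets there, its half-time is longer than four hours. Calcium stabilizes trypsin, so I expect that tube to be slower.

I will run the two series tomorrow and give the culture room the results as self-digestion half-times at that enzyme concentration.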